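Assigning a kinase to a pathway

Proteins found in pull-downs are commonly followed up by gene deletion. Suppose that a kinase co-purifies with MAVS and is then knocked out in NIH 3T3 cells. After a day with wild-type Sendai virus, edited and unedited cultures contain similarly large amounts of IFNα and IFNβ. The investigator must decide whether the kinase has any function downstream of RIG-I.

The only stimulus was wild-type Sendai, which can leave interferon intact when a partial contributor is deleted. Before dismissing the kinase, test antagonist-deficient C or V strains alongside it at equal dose and time, together with an unrelated trigger such as transfected in vitro-transcribed double-stranded RNA. Since branches fail independently, examine NF-κB through IL-6, IRF7 through early non-α4 IFNα transcripts, and IRF3 through dimerisation. Verify defects by re-expressing the kinase. How often this masking occurs is unknown, but dispensability is supported only when responses remain normal across stimuli and branches.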